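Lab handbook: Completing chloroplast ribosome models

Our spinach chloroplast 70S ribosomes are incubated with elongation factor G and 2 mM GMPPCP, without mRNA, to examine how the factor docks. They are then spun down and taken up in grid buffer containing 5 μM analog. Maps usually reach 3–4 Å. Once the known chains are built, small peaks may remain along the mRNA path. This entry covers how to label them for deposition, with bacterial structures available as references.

These peaks lie in an unoccupied RNA track that was exposed to millimolar GMPPCP. Copying labels from bacterial models overlooks nucleotide left there.

1. Record each additive's peak concentration, because spinning removes it incompletely. The actual level is roughly the buffer level plus the carried-over volume fraction times the assembly level, so 1% carryover gives 25 μM.
2. Size each peak against an rRNA nucleotide. Domain-sized or chain-connected density calls for protein or RNA first.
3. Fit GMPPCP first into isolated, nucleotide-sized peaks, even if the factor is loaded. RNA tracks offer stacking for its base and basic residues for its phosphates.
4. Compare other additives and ions, refining in one half-map and validating in the other to expose overfitting.
5. Consider a bacterial domain only if that domain is conserved, since extensions diverge.
6. Check mRNA-filled and analog-free preparations at matched resolution, where the peak should vanish. Retention is poorly documented, so this check matters.
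7. Describe good fits as consistent with GMPPCP, probably from assembly at 2 mM, and claim no function. Leave doubtful peaks empty.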